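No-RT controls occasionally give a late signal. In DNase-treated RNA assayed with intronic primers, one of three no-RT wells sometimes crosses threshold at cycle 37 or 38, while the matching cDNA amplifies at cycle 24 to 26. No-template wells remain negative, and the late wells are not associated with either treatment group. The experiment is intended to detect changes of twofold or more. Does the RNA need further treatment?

No, the RNA is fine to use as it is. Your no-RT signal is at least 11 cycles later than the cDNA, which at near-perfect efficiency is about 0.05% of the sample signal or less. That cannot meaningfully affect a twofold change, which is a whole cycle.

One well in three appearing at cycle 37 or 38 is what you expect at the detection limit, where a well occasionally receives a single surviving DNA molecule or produces a late nonspecific product. The clean no-template wells and the lack of association with treatment are also reassuring. Another DNase digestion and cleanup would cost RNA and add variation without improving the measurement.

Keep running no-RT controls for each preparation, since intronic primers amplify genomic DNA just as well as pre-mRNA. Set an acceptance rule now: a gap of at least seven cycles keeps background below about 1%. Judge that gap for each primer pair, because a weakly expressed target has less margin, and repeat the DNase treatment only for preparations that consistently fail it.

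Carry on with the analysis without subtracting background, and report that no-RT controls were either undetected or at least 11 cycles later than the matching samples.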